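Purified adult rat beta cells in serum-free culture lose their proliferative response to the glucocorticoid 6α-methylprednisolone by day 6 after seeding, although they remain viable. Starting it at seeding or on day 3 increases DNA synthesis, but starting on day 6 does not, even with nine days of exposure. Allowing a long settling period, or scheduling treatment backward from a late imaging date, can therefore make an active compound look inactive.

The cause is unknown. A steroid-specific loss and a general slide into deep quiescence are both untested explanations. Early dosing works either way, and continuous treatment keeps DNA synthesis elevated through day 15.

1. Add 0.1–1 µM methylprednisolone at seeding or after overnight attachment, alongside vehicle controls. A day 3 start also raises DNA synthesis, but increased cell numbers are established only for dosing from the start of culture.
2. Renew medium and compound every 72 hours until the endpoint, up to day 15.
3. Label with 10 µM EdU for 72 hours, on days 3–6 or later. The response takes about three days to appear, so shift labeling accordingly if you start on day 3.
4. To measure expansion, count live cells on day 1 and at the endpoint. Expect roughly 1.5-fold expansion by days 12–15.

If you must start after day 3, split one preparation and begin 1 µM methylprednisolone on day 1 or your planned day. Treat each for six days, with EdU for the final 72 hours and age-matched vehicle controls. If both respond similarly, your schedule suits this steroid, though not necessarily other compounds. If the late response is weaker or absent, dose early. This detects the problem without identifying its cause. If neither responds, troubleshoot the cells, dose and EdU detection.

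This window is established for methylprednisolone in rat cells on 804G matrix in serum-free Ham's F10 with IBMX. Do not assume that starts on days 4–5, other mitogens, other media or intact islets escape it. Human beta cells kept as clusters for weeks can still respond weakly when freshly plated, so their deadline may differ.

Accept a lack of expansion at the tested dose when the compound was present from day 1 and parallel methylprednisolone wells expanded. Treat a late-start negative as inconclusive, and repeat it with early dosing. When you need a late endpoint, start early and extend treatment.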